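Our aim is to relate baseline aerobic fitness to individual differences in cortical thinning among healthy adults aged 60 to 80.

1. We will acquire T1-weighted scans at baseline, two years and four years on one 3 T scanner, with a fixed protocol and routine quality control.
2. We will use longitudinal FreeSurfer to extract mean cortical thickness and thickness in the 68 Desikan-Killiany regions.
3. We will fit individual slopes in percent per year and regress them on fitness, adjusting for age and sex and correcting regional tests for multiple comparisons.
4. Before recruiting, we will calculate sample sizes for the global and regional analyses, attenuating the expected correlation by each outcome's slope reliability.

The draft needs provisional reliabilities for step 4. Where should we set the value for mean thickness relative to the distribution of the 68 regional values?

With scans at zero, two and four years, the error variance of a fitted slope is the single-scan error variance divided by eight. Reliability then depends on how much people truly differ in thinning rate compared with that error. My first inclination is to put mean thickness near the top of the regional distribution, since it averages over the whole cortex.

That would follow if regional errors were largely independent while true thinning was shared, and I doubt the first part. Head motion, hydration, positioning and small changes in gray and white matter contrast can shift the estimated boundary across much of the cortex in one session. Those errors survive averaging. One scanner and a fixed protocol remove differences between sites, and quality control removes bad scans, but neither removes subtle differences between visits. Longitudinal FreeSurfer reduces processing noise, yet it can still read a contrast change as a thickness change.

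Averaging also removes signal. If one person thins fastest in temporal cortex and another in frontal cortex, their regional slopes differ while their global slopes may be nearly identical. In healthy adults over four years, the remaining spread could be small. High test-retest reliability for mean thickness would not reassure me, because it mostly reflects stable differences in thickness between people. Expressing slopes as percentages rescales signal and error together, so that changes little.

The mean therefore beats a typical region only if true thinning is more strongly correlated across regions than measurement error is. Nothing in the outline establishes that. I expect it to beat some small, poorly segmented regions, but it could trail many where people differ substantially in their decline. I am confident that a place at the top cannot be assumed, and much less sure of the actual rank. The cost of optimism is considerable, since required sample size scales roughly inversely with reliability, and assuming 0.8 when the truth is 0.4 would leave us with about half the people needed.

But is there any better reason to put it near the bottom? That would require error to be more widely shared across regions than true thinning is, and the outline does not establish that either. Aging and vascular health affect much of the cortex together, so someone who thins quickly in one region is likely to thin quickly in others. That shared signal survives averaging just as shared error does, while the local parts of both are reduced. With no grounds for saying that either shrinks much more, the sensible starting assumption is a ratio similar to that of a typical region. Choosing a low rank would risk paying for many participants we do not need.

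I would provisionally set mean thickness at about the median of the 68 regional slope reliabilities. Its exact rank remains uncertain, so before fixing recruitment I would update the value using slope variance from long follow-ups of similarly aged adults and error variance from rescans on separate days.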